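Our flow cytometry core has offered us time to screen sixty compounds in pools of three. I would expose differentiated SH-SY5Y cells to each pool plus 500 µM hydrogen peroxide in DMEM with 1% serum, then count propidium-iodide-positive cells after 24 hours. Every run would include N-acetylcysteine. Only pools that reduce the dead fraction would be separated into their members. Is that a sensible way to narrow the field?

Each false negative would cost you three compounds, and your medium can produce false negatives. In plate assays of differentiated SH-SY5Y cells, carnosic acid counters peroxide in Neurobasal/B27 but is missed in DMEM with 1% serum, where injury is milder. N-acetylcysteine passes in both. Whether cytometry shares that blind spot needs checking, so do this before eliminating pools:

1. One day ahead, put sister cultures into your DMEM or serum-free Neurobasal-A containing 0.4% antioxidant-free B27.
2. Bracket 500 µM with several peroxide doses for 24 hours, adding vehicle, negative pools, 5 µM carnosic acid or 1 mM N-acetylcysteine. Give both media vehicle-only, pool-only and cell-free controls.
3. Alongside cytometry, measure WST-1 viability and lactate dehydrogenase release.
4. Score each medium separately as 100 × (pool with peroxide − peroxide alone) / (uninjured vehicle − peroxide alone). Compare scores and confidence intervals at equivalent damage.

If carnosic acid retains its Neurobasal advantage, send future negatives through Neurobasal. If extra peroxide exposes similar rescue in DMEM, increase your dose. Separate every pool that protects in either medium.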